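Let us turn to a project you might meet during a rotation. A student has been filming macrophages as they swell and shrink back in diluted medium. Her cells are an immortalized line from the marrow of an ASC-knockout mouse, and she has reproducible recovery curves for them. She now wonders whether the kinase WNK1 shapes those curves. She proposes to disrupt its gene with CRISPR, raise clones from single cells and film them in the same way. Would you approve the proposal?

Before approving any knockout, ask whether the edited cell can survive long enough to become a clone. For Wnk1, that is doubtful in an immortalized macrophage with a complete NLRP3 inflammasome. Take away the kinase, and the cell is worse at restoring chloride and potassium. NLRP3 responds, recruits ASC and activates caspase-1. We think pyroptosis then removes the nulls, although that step is an inference.

Now recall where her cells came from. They have no ASC, so NLRP3 cannot engage caspase-1. You should approve the proposal as it stands.

She begins by delivering lentiviral Cas9-GFP with guides aimed at the first exon of Wnk1, and gives a second culture a control guide. She sorts the fluorescent cells into individual wells and lets them grow.

How many should she test? Call the fraction of nulls p. The chance that n clones all disappoint her is (1 − p)^n, so the chance of at least one null is 1 − (1 − p)^n. A reasonable opening guess is a fifth, which means that thirty to forty clones should supply six to eight. We have little evidence behind that guess, and she should recalculate once she has her own counts.

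Next she sequences each candidate and looks for the protein by immunoblot. Remember that large proteins transfer poorly, and a poor transfer can pass for a knockout. She therefore uses a gradient gel, transfers overnight in the cold and loads unedited cells next to the candidates.

Then she returns to the microscope with several nulls and several control clones, all descended from her ASC-deficient line. She includes propidium iodide in the medium so that damaged cells are not scored as failures of volume regulation. A consistent difference between the intact cells of the two groups will answer her question.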